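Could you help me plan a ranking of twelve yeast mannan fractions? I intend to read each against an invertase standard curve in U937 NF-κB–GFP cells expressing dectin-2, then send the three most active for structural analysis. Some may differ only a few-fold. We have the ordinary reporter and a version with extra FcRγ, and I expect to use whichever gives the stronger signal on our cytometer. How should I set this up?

Your shortlist depends on telling nearby doses apart, so settle the cell line first. Extra FcRγ makes these reporters brighter and far more sensitive, but it also raises their baseline, adds noise and nearly halves the information GFP carries about dose. Going by signal strength would give you the poorer line for ranking. Compare that information, called channel capacity, instead.

1. Give both lines ten invertase doses, including zero, spanning both response ranges. Record about 100,000 cells per line.
2. Bin the single-cell fluorescence and calculate mutual information as H(dose) + H(GFP) − H(dose, GFP), where H = −Σp log₂p.
3. Find the dose probabilities that maximize this value. The maximum is the capacity.
4. Remove sampling bias by resampling at several sizes N, regressing capacity on 1/N and keeping the intercept. Shuffled dose labels should give almost zero bits.

Take the line with the higher capacity, which you should expect to be the ordinary reporter. Run dilutions of all twelve fractions beside its standard curve, and send off the three with the most invertase-equivalent activity per microgram.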